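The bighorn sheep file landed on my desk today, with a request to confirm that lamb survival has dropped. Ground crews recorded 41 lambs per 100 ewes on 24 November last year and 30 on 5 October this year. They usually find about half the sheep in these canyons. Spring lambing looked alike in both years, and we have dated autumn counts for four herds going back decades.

Above all, I need to estimate how the observed ratio changes with calendar date. My instinct says that an earlier count should be higher, with fewer lambs dead yet, making this drop especially alarming. But we miss half the sheep. If mothers join the big, obvious bands late, October would underrepresent lambs. That is an untested explanation from caribou, so our records must supply the direction and size for sheep.

I'll regress ratio on day of year and year, giving each herd a random intercept and keeping growing and shrinking periods apart. This only works if our schedule hasn't crept steadily in one direction.

With daily slope b, I'll bring both counts to 30 October by adding 25b to this year's and subtracting 25b from last year's. The drop becomes 11 − 50b, so a slope of just 0.22 would erase it. I'll try both ends of the slope's confidence interval, whatever its significance, and fold in sampling error. Unless the drop survives all that, my memo will call the decline unconfirmed.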